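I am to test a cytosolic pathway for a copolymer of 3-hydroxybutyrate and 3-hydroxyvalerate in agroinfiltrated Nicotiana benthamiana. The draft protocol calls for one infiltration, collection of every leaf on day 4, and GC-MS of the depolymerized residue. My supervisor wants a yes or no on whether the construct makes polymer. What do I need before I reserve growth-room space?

I need leaves left over after day 4. With plain poly-3-hydroxybutyrate (PHB) in this plant, an active cytosolic pathway can show nothing on days 3–5. That observation is thinly supported, and my copolymer may differ, but I could wrongly answer no. For PHB, a second identical infiltration of the same leaves on day 5, followed by collection on day 13, gives measurable polymer. I can't tell which step matters, so I'll try both together. I'll sample on day 5, keep spare leaves with and without the second dose, and book the space through day 13.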